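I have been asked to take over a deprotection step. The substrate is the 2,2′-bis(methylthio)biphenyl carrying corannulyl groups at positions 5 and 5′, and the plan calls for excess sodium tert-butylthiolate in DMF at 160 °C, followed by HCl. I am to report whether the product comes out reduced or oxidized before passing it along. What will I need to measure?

Most people would look for an SH peak and, finding none, write down "disulfide." But this reaction chiefly produces the dibenzothiophene, with one sulfur gone, and that has no SH either.

I need the number of sulfurs before any oxidation state. I'll submit a quenched sample for high-resolution mass spectrometry, reading a drop of 62.019 from the substrate as dibenzothiophene, 30.047 as disulfide and 28.031 as dithiol. NMR of the purified solid will guard against a misleading fragment. I'll hand it on as dithiol or disulfide only if both sulfurs are there.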